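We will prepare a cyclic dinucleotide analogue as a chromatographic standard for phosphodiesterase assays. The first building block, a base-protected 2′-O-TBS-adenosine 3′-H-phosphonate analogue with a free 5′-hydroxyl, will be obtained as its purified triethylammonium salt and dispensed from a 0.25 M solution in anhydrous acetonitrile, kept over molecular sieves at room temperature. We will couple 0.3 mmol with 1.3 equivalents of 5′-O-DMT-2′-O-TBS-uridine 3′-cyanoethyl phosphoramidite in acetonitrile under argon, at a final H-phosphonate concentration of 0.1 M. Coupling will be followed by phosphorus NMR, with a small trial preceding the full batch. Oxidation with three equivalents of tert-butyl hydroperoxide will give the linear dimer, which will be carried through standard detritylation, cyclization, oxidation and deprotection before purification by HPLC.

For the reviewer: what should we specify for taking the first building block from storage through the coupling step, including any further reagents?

The coupling as written lacks an activator. A phosphoramidite needs a weak acid to make its diisopropylamino group leave, and triethylammonium is too weak to do this at a useful rate. One-pot sequences can appear to need none because pyridinium salt remains from the preceding detritylation, but a purified building block brings no such residue.

Storage is the less obvious concern. Silyl migration is unlikely because the neighbouring 3′ oxygen is already substituted. Molecular sieves, however, are basic cation exchangers, and prolonged contact could replace triethylammonium with sodium or potassium. The resulting salts should be poorly soluble in acetonitrile and could settle unnoticed among the sieve dust, leaving the solution well below 0.25 M.

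Phosphorus NMR could miss that loss, since precipitated or adsorbed material gives no solution signal and whatever remains may couple cleanly. A trial on young stock would also say little about an older one. Nor does loss of the amidite signal near 150 ppm prove coupling, because water consumes it too, giving an H-phosphonate diester near 8 to 10 ppm. The informative signal is the new phosphite triester near 140 ppm, whose integral should approach that of the H-phosphonate monoester. Even that ratio shows conversion without establishing how much building block was delivered.

I am confident that an activator is needed. The extent of loss on sieves is much less certain, but avoiding it costs almost nothing. The oxidant can stay, since tert-butyl hydroperoxide oxidizes the phosphite readily while largely sparing the H-phosphonate needed for cyclization.

Please specify that the building block is stored as a cold, desiccated solid. On the day, weigh 0.3 mmol, coevaporate it three times with anhydrous acetonitrile, and dissolve it in 1.2 mL under argon, without sieves. Add dry pyridinium trifluoroacetate, 0.78 mmol or about 150 mg, which should activate the amidite while leaving the DMT and TBS groups intact. Then add 0.39 mmol of amidite in 1.8 mL of acetonitrile to reach 0.1 M. Stir at room temperature, let the planned trial set the time, and oxidize once phosphite formation is complete.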